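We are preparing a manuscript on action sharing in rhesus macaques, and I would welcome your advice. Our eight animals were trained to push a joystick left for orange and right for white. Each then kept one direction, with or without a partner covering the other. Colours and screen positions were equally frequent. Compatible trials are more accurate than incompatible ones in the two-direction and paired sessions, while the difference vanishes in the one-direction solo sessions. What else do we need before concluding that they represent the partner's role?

You need evidence that they ever hold back. Macaques taught only two-way choices may push on every solo trial, scoring 50% at both compatibility levels. Your contrast would then look social by arithmetic alone.

Tabulate accuracy and response rates to the animal's own colour (H) and the other colour (F), by animal and condition. Accuracy is (H + 1 − F)/2. If both rates are near one, the present data cannot establish co-representation, and you should do the following.

1. Teach go/no-go with central stimuli, moving from forced-correct to free trials and rewarding correct pushes and waits.
2. Extend waiting from about one second to the full window, requiring 80% in two consecutive 40-trial blocks per increase.
3. Require eight of ten correct before sessions, and monitor H and F throughout.
4. Repeat all conditions, counterbalancing solo sessions with and without rewards for waiting, and compare effects in a binomial mixed model.

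A solo effect would make the partner unnecessary, while a joint-only effect still needs a matched nonsocial control. Results differ among labs, so test which applies to your animals.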